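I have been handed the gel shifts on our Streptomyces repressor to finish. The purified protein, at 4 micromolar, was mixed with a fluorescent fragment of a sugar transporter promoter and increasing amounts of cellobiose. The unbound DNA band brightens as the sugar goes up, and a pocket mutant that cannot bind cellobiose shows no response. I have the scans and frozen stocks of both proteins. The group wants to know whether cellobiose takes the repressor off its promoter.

Before I write "release", I need to know where that extra DNA came from. Micromolar protein can precipitate DNA nonspecifically, and a sugar that kept the protein dissolved would brighten the same band. The mutant doesn't help me choose, since either explanation needs cellobiose in the pocket.

So I want uncropped scans, wells included. I'll divide free band, discrete complex, well signal and smear by the DNA-only lane's total, and call whatever remains out of 1 missing. Using each lane's own total would conceal that loss. If the complex fades as free DNA grows, release is plausible. If it stays put while well or missing signal shrinks, I'm probably watching solubilization.

At the bench, I'll try unrelated DNA of matching length, and compare supernatant signal before and after spinning, with and without sugar, for both proteins.

Then I need thermophoresis titrations on cleared samples with buffer, saturating cellobiose and a nonbinding analogue. A large pellet means starting again with less protein. I'll claim release only if Kd rises clearly beyond both replicate scatter and the analogue's effect.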